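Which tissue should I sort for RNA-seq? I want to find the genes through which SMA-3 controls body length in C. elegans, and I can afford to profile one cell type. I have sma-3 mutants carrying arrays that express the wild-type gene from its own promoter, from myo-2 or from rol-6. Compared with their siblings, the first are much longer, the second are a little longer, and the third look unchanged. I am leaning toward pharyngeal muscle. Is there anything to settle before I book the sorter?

Lengths like these arise from two things together: whether a tissue can use the Smad, and whether the promoter supplies it adequately. Collagen promoters such as rol-6 and dpy-7 can work in the hypodermis, even rescuing a collagen mutant, yet give no Smad rescue alone. Their cycling with the molts is a possible but untested explanation. Your data therefore do not exclude the hypodermis.

Before sorting, do the following.

1. Put the cassette that worked under the native promoter behind elt-3, the better first choice for hypodermis. Keep small introns, omit large ones that might contain enhancers, and verify any tag. Use a null background if possible.
2. Test each driver alone, then co-inject each hypodermal construct with the pharyngeal ones. Add marg-1 for marginal cells if you can, since myo-2 covers only muscle. This step matters greatly, because rol-6 can do nothing alone yet bring pharyngeal rescue close to the native level.
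3. Establish several lines per mix, picking fluorescent larvae so that you do not select for adult size.
4. Measure synchronized animals 96 hours after egg laying at 20°C, and again around 120 hours, when all are laying. Rescued worms mature sooner, which inflates the early difference.
5. For each line, calculate percentage gain as 100 × (transgenic mean / non-transgenic sibling mean − 1), and compare it with native rescue.
6. Check the pharyngeal drivers for hypodermal leakage with long-exposure reporter images, and confirm that they cannot rescue a dpy-7 mutant when driving dpy-7.

If elt-3 rescues even partly, or rol-6 adds to pharyngeal rescue, profiling only the pharynx would miss a contributing tissue. Rescue does not prove that either tissue is normally required, however. Results vary among labs, and dpy-7 has sometimes worked, so check the promoter ranking in your own strain before spending the sequencing budget.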